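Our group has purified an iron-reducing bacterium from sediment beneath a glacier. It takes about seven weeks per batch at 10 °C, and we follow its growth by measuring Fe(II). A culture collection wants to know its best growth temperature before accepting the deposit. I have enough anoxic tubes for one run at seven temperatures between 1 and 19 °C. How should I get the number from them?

Prepare more tubes, because the first run's winner may fade, even after two passages. Evidence for this is narrow and concerns ammonia oxidation, so test your strain directly.

Take the leading temperature, those beside it and a 10 °C control through no fewer than three passages, matching dilution and Fe(II) at each transfer. Estimate rates from ln(Fe(II)) against time during exponential growth. Discard temperatures whose rate or final Fe(II) keeps sinking against the control, and submit the fastest steady one. The coldest tubes could take a year.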